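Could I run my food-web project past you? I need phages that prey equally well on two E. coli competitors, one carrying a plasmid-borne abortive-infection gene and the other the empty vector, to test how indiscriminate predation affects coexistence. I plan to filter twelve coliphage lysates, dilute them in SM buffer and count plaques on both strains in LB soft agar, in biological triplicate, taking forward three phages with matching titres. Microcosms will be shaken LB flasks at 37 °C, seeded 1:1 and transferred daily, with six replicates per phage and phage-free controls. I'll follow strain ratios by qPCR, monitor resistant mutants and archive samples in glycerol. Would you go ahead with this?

The project rests on what matching titres actually tell you, so I'll begin there. A plaque count records how many particles start an infection that spreads far enough to become visible. That works well for comparing hosts when resistance is all or nothing, as with a missing receptor. Abortive infection acts after entry and can be partial, reducing the number of progeny or the fraction of infected cells that release any.

Strong restriction would lower the count, and your screen would rightly reject that phage. But as a rough illustration, a phage releasing a hundred progeny on the vector strain and ten on the defended strain could make the same number of plaques on both, with the latter merely smaller. In shaken flasks, that difference compounds over successive infection cycles. Infected cells of both strains might die, yet one strain would feed the predator much less, making phage pressure depend on the strain ratio. You could then credit indiscriminate predation for an outcome shaped by the defence.

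Other worries seem weaker to me. The gene may impose a growth cost, but the empty vector and phage-free controls let you measure that. Receptor mutants may take over in LB, but you already monitor resistance. DNA from lysed cells could blur qPCR ratios just after a crash, although daily dilution and regrowth should limit its effect on longer trends.

I would make one change before starting the microcosms: treat matching titres as a shortlist, and require each candidate to perform equally on the two strains separately in shaken LB at 37 °C. That comparison should cover single-cycle phage yield and killing curves started at low multiplicity, where partial protection has room to show. I am confident that plaque counts alone cannot establish equal predation, though I cannot tell how many of your twelve phages they would misclassify.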